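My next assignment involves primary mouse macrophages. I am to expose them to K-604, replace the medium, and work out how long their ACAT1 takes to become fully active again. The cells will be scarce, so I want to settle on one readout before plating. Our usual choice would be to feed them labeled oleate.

Oleate labeling could mislead me. In N9 microglia it overshoots vehicle after K-604 washout, while the enzyme just returns to normal in about an hour. Neither finding is established in primary macrophages, but lysates in mixed micelles with excess cholesterol are the place to start.

I'll first check that treated, unwashed cells give inhibited lysate. If so, I'll lyse at 30, 60 and 120 minutes after washing, react in micelles with radiolabeled oleoyl-CoA, and time recovery from cholesteryl ester per milligram of protein against identically washed, time-matched vehicle.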